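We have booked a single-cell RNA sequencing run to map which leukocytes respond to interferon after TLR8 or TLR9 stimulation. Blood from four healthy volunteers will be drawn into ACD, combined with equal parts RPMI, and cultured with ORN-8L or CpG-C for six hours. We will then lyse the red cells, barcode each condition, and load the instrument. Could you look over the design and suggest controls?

Before paying for libraries, establish that your stimuli induce interferon in this exact preparation. ORN-8L and CpG-C are both oligonucleotides, and in ACD blood at six hours their likely output is IL-1/NF-κB inflammation with little or no interferon. Receptor biology and PBMC experience overpredict it. Single-cell resolution cannot recover a response that never happened in the culture.

Support for this expectation is narrow, and other groups' findings are inconsistent, so let a small qPCR experiment decide.

First, prepare diluted blood and PBMCs from the same draws. Give both a dose series of each oligonucleotide, using stocks checked for endotoxin.

Second, add three control wells per preparation. Medium sets the baseline, R848 tests whether the cells can make interferon, and recombinant IFN-α tests whether they can respond to it.

Third, measure an interferon panel of IFIT1, ISG15, MX1, and RSAD2 alongside an inflammatory panel of IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA. For each panel, count the genes reaching twofold over that volunteer's baseline, divide by the panel size, and multiply by 100.

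Fourth, compare the preparations. Interferon in PBMCs alone, with working blood controls, points toward the matrix, though it does not tell you which component is responsible. You can also stain for B-cell activation, which CpG-C can still produce in blood.

Finally, choose the sequencing conditions. To map interferon responses in whole blood, use R837 or R848, since these small molecules induce them under your conditions. Expect accompanying inflammation with R848. To map TLR9-driven interferon, use PBMCs, accepting the loss of most granulocytes, unless the blood pilot succeeds. You may keep the oligonucleotide blood conditions to study inflammation, but attributing it to TLR8 or TLR9 needs a separate test. A longer culture or different collection tube would need its own pilot.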